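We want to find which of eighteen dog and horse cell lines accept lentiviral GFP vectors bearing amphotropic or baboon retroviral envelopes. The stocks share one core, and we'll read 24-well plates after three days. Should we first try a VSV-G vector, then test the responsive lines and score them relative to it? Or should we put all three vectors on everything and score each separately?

Your first route makes a single control both gatekeeper and measuring stick. That works only if whatever lowers the control also lowers the things being tested. Otherwise, good samples are rejected and weak control readings become impressive scores. In urine analysis, correcting for dilution creates apparent increases in compounds that never diluted: the reference fell and they didn't.

Your envelopes use different receptors from VSV-G, so its signal could likewise fall without theirs. You might discard the very line you need, or overrate an ordinary one.

With vesicular stomatitis virus cores, a few lines do fail VSV-G while other glycoproteins infect them efficiently. The block is probably at VSV-G entry alone. I can only suspect this for your lentiviral panel, but the second route will test it, so choose that.

Include dose-matched envelope-free particles for every line. If any envelope reproducibly exceeds that background, the line can report entry and should stay, whatever VSV-G does. If none does, record it as unresolved, since you haven't located the block. Using equal cell numbers and unsaturated doses, compare each stock's titre with its own titre on one susceptible line, treating VSV-G as just another envelope.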